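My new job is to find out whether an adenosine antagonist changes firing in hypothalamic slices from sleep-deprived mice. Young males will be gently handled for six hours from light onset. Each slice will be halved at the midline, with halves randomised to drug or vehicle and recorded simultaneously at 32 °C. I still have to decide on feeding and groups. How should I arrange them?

Slice rundown is the obvious worry, but simultaneous recording gives it equal time in both conditions. More interesting is that I'm taking a nutrient-sensing tissue after a procedure that can disturb nutrition. A side effect like that gets mistaken for the treatment when it falls unevenly across a comparison.

That can happen between deprived and rested mice. The deprived ones may lose about 5% of their weight on free chow, or may eat double. Results differ by lab, so anyone making that comparison should check intake and time-matched weight, then add fasted sleepers for a loss or match intake for a rise.

But my comparison lies within a slice. Both halves come from one mouse, with one history of meals and waking, so no difference in energy balance exists to imitate the drug. I'll leave chow and water available as usual, run the single handled group, and analyse paired drug-minus-vehicle differences with the mouse as the unit.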